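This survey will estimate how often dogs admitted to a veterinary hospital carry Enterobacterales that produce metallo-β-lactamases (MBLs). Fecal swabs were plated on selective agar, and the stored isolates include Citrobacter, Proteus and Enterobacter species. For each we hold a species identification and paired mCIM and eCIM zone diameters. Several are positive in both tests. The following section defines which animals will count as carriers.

Every double-positive isolate will have its enzyme class checked directly before it is counted or excluded. We will repeat the mCIM with imipenem and imipenem-relebactam disks beside known serine and MBL controls. A zone restored by relebactam will support a serine enzyme, while an unchanged zone will be compatible with an MBL. Because no cutoffs are validated, readings will be judged against the controls.

Simply counting positive eCIMs could inflate carriage. The assay uses roughly 500 times the cell density of broth microdilution, allowing weak chromosomal enzymes to deplete meropenem, and EDTA may enlarge the zone by suppressing cells. Evidence for this is limited, and its frequency is unknown.

We will also obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance with a matching MBL gene will confirm a carrier. Low carbapenem MICs, negative PCR and ceftazidime-avibactam susceptibility will not suffice for exclusion, since IMP-27 producers can show all three.

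Unresolved isolates will be sequenced for missed carbapenemases, with read depth examined for chromosomal β-lactamase amplification. Any still unclassified will be tabulated separately.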